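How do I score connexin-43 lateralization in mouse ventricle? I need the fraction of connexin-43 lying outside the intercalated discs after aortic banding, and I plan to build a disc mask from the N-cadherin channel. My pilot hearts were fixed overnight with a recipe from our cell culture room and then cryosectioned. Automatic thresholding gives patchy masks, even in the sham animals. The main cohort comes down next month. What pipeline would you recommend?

**Best answer:** People usually tune the threshold, but that cannot recover unstained discs, and missed discs make normal connexin-43 look lateralized. Check whether your recipe is glyoxal with acetic acid. In heart, even 0.8% acid can reduce N-cadherin contrast roughly sixfold. Fix a fresh pilot overnight at 4°C in plain 3% glyoxal (3 mL of 40% stock plus 37 mL PBS), without acid or ethanol. Evidence is limited, so compare against brief and overnight paraformaldehyde. Once sham discs mask cleanly, divide connexin-43 signal outside the slightly dilated mask by the total.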